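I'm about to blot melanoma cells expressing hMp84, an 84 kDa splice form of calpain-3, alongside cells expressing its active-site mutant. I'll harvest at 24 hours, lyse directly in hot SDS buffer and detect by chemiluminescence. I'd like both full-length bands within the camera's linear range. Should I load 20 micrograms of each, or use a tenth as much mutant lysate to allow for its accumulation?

Breakdown during extraction is the usual fear with calpains, but your denaturing lysis takes care of that. The weaker point is that the dilution assumes a protein is safe once it stops attacking itself. Its vulnerable sites remain open to whatever else the cell contains, so silencing its own activity may spare very little.

In your cells, other proteases probably cut both constructs. Diluting the mutant would leave its main band faint and could hide its fragments, making it seem poorly expressed and uncut.

Load 20 micrograms of each, beside empty vector, and take several exposures. Only self-cleavage is lost through the mutation, and this variant doesn't follow the muscle isoform, whose mutant accumulates largely intact. The limited evidence in melanoma cells points to comparable, substantial 84 kDa bands and matching fragments, sometimes lighter in the mutant. Don't reject the mutant for that resemblance. Compare cell numbers and detachment as well, where essentially only the wild type has an effect.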